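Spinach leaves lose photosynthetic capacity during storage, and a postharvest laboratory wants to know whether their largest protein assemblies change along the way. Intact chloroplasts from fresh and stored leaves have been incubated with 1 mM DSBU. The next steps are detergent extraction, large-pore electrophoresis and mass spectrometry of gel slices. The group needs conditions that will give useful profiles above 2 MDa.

Slice intensity scales with the amount present, multiplied by the fraction released, multiplied by the fraction surviving separation. Mild detergents protect survival. Prior cross-linking supports survival covalently but restricts release, so expect little large material from digitonin or dodecyl maltoside. It follows that the detergent should now maximize release. Extract with 1% SDS, omit all Coomassie and supply 0.1% SDS in the cathode buffer. Because the evidence is limited to Arabidopsis, compare detergents on spinach by summed iBAQ intensity and cross-link counts above 2 MDa, including an SDS control without DSBU.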